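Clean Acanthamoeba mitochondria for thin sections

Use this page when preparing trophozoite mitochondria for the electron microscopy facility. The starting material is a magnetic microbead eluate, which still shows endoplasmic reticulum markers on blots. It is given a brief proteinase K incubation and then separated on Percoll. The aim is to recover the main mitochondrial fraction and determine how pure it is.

Where mitochondria band depends partly on what is stuck to them. Digestion probably releases buoyant foreign membranes, so expect a denser band. Searching higher because beads might detach is a mistake, as beads do not alter the interface reached.

1. Layer isotonic Percoll at 50% (2 mL), 35% (2 mL) and 25% (4 mL), giving the sinking band somewhere to stop.
2. Remove inhibitors and hold back an undigested control, because the evidence covers only one strain.
3. Digest for 10 minutes at room temperature, keeping intermembrane-space proteins protected.
4. Halt proteolysis with ice, 0.5 mM PMSF and two volumes of cold inhibitor buffer. Pellet (12,000 g, 6 minutes) and resuspend gently.
5. Centrifuge both gradients in swinging buckets (about 42,000 g, 60 minutes, 4 °C).
6. **Side-puncture 2 mL at 35%/50% for treated material and at 25%/35% for the control.** Retain the other interfaces for marker assays in case the shift is incomplete.
7. Wash with 12 mL of isotonic buffer (15,000 g, 10 minutes).
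8. Inspect both membranes and divide mitochondrial area by all cellular material area, since position guarantees neither integrity nor purity.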